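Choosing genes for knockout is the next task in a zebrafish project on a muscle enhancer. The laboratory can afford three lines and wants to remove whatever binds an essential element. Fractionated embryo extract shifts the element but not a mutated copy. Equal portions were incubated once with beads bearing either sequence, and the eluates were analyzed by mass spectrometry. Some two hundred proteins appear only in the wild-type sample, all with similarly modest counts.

Each portion met beads only once, and no candidate stands out. The list may therefore consist largely of sticky proteins, while the real factor was excluded because some bound the mutant beads. Knockouts chosen from it could waste months.

Redo the identification first, using the most active embryonic stage. Split the fraction in binding buffer containing titrated poly(dI-dC). Expose one half to mutant beads, then move its supernatant to fresh wild-type beads. Take the other through wild-type beads and then fresh mutant beads. Match DNA loading and allow about an hour in the cold per round. The opening round cleans both samples and drains the factor from the control.

This scheme has not been widely tested, so check by gel shift that the first mutant beads spare the activity and the first wild-type beads remove it. Wash the final beads alike, elute with salt, and compare the active fraction with its counterpart, ranking by spectra and distinct peptides.

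Commit to knockouts once translated candidates, separately or mixed, reproduce the specific shift and antibodies supershift the native complex.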